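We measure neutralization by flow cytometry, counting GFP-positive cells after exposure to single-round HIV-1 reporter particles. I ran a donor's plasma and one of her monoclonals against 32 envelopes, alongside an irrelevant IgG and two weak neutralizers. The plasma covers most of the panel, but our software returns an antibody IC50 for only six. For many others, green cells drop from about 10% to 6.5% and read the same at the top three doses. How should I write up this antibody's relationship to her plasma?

Rescore the panel before describing the antibody as narrow. A drop from 10% to 6.5% is 35% inhibition, and the unchanged top doses suggest that only part of the particle population is susceptible. Such a curve never gives an IC50, however much antibody you add. Your software therefore groups it with true resistance, making it seem that other specificities must explain the plasma.

1. Convert the background-subtracted GFP frequencies to percent inhibition relative to virus-only wells. Fit y = T/[1 + (m/c)^h], with concentration c, midpoint m, slope h and a free plateau T. If several plateaus are near or below 50%, switch all 32 envelopes to IC20.

2. Compute IC20 = m × [20/(T − 20)]^(1/h). This is absolute inhibition, corresponding to a fall from 10% to 8% green cells. Count an envelope as sensitive only if T exceeds 20 and a reproducible, dose-dependent response reaches 20% by your top dose.

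3. Analyze your controls over the same envelopes and doses. The irrelevant IgG should give no IC20, and the weak neutralizers should remain narrow. If counting noise crosses 20%, lift the threshold above that scatter, without consulting the plasma results. This cutoff rests on evidence from just one antibody and donor, so your controls must justify it on the cytometer.

4. Cross-tabulate antibody and plasma calls, using a preset plasma cutoff such as ID50 above 100. Calculate Spearman's correlation between IC20 and ID50, with resistant envelopes tied as least potent. Good overlap and a strongly negative coefficient support a common specificity.

5. Present each envelope's maximum inhibition, plus breadth at IC20, IC50 and IC80.

6. Check that epitope mutants resistant to the antibody also lose sensitivity to her plasma.

Even if everything agrees, an antibody that stops at 35% cannot itself generate the plasma ID50. Stronger members of its lineage are a likely but unproven explanation. Make no claim of protection from IC20 breadth.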